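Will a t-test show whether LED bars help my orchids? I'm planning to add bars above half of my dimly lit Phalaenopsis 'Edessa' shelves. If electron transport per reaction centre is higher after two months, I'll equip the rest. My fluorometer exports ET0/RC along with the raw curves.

Most people would just test the exported ET0/RC. However, it assumes no excitation sharing between PSII units, and dim-grown 'Edessa' gives higher sharing estimates. Once corrected, flux differences can flip or lose significance.

Using readings at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm), calculate:

W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
VJ = (FJ−F50)/(Fm−F50)
C = (WE−W)/[VJ×W×(1−WE)]

Multiply each curve's ET0/RC by its own 1 + C. Neither version is proven better, so test both. Equip the remaining shelves if the increase holds twice, and flag a split verdict as model-dependent.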